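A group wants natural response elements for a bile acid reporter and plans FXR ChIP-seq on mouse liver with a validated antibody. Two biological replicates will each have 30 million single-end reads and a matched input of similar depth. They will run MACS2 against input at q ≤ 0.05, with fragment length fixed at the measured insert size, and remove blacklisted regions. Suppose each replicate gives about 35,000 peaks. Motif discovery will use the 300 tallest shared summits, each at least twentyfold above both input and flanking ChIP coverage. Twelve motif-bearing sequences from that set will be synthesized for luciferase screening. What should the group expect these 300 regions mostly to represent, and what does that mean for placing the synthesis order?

The 300 regions are less than one percent of roughly 35,000 peaks, occur in both animals, and stand at least twentyfold above both input and their own flanks. FXR is abundant in liver and the antibody is validated, so strong, specific recovery is plausible.

A much looser significance cutoff would add weak sites in open chromatin, and a much stricter one would remove them, but neither would change the top 300. Greater depth would likewise mostly extend the weak tail. Taking thousands of summits would dilute the motif, whereas taking only a handful would give oddities too much weight. Three hundred is a comfortable number.

Height could stop tracking real binding at the extreme, where collapsed repeats and highly transcribed liver genes can produce large pileups. However, copy number artifacts should also appear in the matched input, and blacklisting removes many of them. Nonspecific recovery of active chromatin can escape input correction, but it tends to be broad or modest, which fits poorly with a summit twenty times its surroundings. PCR stacks should not recur in independent samples, and fixing the fragment length avoids a bad shift estimate. None of these seems likely to dominate this set.

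Some regions may hold FXR through other proteins, but choosing motif-bearing sequences favors direct binding. The remaining limitation is that occupancy can saturate and does not measure activation, so the tallest peak need not give the best bile acid response. The luciferase screen already addresses that, and twelve candidates allow for several failures.

I expect these regions mostly to be real FXR-bound enhancers and promoters, with the leading motif an inverted repeat spaced by one base, as recognized by FXR with RXR. The group should place the order as planned after motif discovery, without an extra control experiment. My one precaution is to choose sequences with a good motif close to the summit and retain their native flanks. I am quite confident about the binding interpretation, and reasonably confident that some of the twelve will respond.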